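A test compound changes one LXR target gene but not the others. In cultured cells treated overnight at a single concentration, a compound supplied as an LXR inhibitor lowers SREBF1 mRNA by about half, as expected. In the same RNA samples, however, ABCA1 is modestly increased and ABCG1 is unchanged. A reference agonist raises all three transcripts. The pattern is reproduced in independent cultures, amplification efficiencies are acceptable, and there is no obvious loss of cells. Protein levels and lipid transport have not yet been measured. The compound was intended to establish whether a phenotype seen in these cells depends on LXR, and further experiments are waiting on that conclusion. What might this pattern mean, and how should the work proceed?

The likeliest explanation is gene-selective modulation of LXR. A label of inhibitor or inverse agonist does not establish which way a ligand moves each gene, and this one may be a partial agonist at ABCA1 in these cells. Unliganded LXR holds corepressors at ABCA1, so a ligand that loosens them and activates only weakly can raise ABCA1 while lowering SREBF1, which depends more on active receptor. Alternatively, the compound may act off target, for example by altering sterol levels or SREBP processing. Either way, it cannot yet establish whether the phenotype depends on LXR.

First, run a full concentration response at about 6 and 24 hours, alone and against a near-EC80 concentration of reference agonist. Classify the compound gene by gene, with vehicle as 0 and the agonist maximum as 100, keeping negative values. A partial agonist should pull agonist-induced ABCA1 down towards its own modest plateau. Changes appearing only late or at high concentrations suggest indirect effects. Use SREBP-1c-specific primers, confirm reference gene stability, and add HMGCR and LDLR to detect disturbed sterol handling. Keep the serum lot constant, since it influences basal LXR activity.

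The decisive test is to knock out or knock down both LXRα and LXRβ, then measure the transcripts and phenotype with and without compound. Effects that persist after thorough depletion are off target. Include untreated depleted cells, because receptor loss can itself raise ABCA1.

Start that now, as it answers the original question directly. If genetics is impractical, compare the agonist with two other inhibitors, such as GSK2033 and SR9243, first confirming that each lowers the target genes in these cells, since even close analogues can act in opposite directions. GSK2033 can also activate other nuclear receptors, so this evidence is weaker. Measure ABCA1 protein and efflux before claiming any transport effect.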